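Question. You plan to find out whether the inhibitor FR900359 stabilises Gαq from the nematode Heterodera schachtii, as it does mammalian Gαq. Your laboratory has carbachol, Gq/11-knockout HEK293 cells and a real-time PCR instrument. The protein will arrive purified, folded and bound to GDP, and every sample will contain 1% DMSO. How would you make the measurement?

Model answer. The solvent might affect stability, but it is equal throughout and cannot explain a difference between samples.

Moving a mammalian method to a distant relative raises another question, since conditions sufficient for a strong responder can leave a weak one at background. In knockout HEK293 cells, nematode Gαq can stay silent until chaperone RIC-8A and extra M3 receptor are supplied together, possibly because both folding and coupling are poor. Laboratories differ on this, so a cell experiment should check it.

That failure requires a cell to fold the protein and a receptor to activate it. This protein is already folded, and measuring stability involves no receptor. Run an ordinary thermal shift assay, with neither addition. Mix the protein with a dye that reports unfolding, titrate the inhibitor, heat gradually, and compare melting temperatures with solvent alone in triplicate.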